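Bolwig's nerve in larval MARCM with GMR-Gal4

In third-instar Drosophila eye-brain preparations stained with anti-GFP, Bolwig's nerve is GFP-positive despite Tub-Gal80. This occurs in FRT19A MARCM with hs-FLP, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ, so GFP alone does not show that an axon belongs to a clone. Why the nerve is labeled is unknown. Whether it also shows with other driver, reporter or Gal80 stocks, by native GFP fluorescence, or without heat shock is not established.

Bolwig's nerve is the larval optic nerve. It starts near the mouth hooks, crosses the eye-antennal disc and follows the optic stalk into the brain. Because it continues past the lamina, it can be mistaken for a clonal R8 axon or an overshooting R1-R6 axon. Counting it would add one false projection per brain lobe, which matters when clones are sparse. You could also discard good samples by reading its signal as general Gal80 failure.

Image the disc, stalk and lobe together. Find the nerve first, recognizing it by its course and its lack of cell bodies in the disc, and exclude it from all counts. GFP remains a usable clone marker for axons that you can trace to a GFP-positive cell body in the disc, so score only those. A workable way to assign cell type is nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5.

Ro-tau-lacZ also labels Bolwig's nerve, so a bundle beyond the lamina that carries both GFP and beta-galactosidase does not establish mistargeting. Even in wild type, a few R2-R5 axons near the nerve pass through the lamina into the medulla. Score wild-type clones alongside mutant clones by the same rules, and judge overshooting against that baseline.

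To check your stock, stain several unshocked larvae of the full genotype with anti-GFP alone. If only the nerve is labeled, exclude it and proceed. If nothing is, confirm that the nerve is intact and shocked siblings give labeled clones, then proceed. If scattered disc cells are labeled, suspect leaky FLP. If all photoreceptors are, verify that Gal80 is present.

If you cannot run the check, assume that the nerve may be labeled, keep samples in which it is, and count only axons traced to labeled cell bodies in the disc.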